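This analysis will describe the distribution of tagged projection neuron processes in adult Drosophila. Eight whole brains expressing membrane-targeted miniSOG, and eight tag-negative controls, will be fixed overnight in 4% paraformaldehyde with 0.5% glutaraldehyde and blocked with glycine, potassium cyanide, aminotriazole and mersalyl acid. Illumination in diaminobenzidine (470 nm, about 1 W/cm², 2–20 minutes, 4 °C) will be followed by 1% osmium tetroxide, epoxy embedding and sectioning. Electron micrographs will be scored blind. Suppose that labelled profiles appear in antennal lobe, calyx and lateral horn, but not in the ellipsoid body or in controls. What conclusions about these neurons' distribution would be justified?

If this map turned out wrong despite clean controls, I would look first at the negative region. Tag-negative brains tell me about background deposit, but they cannot tell me whether a tagged process would have been stained everywhere. The ellipsoid body lies deeper than the three positive regions, so I could imagine light, diaminobenzidine or osmium failing to reach it.

How likely is that? A fly brain is only roughly 200 micrometres thick from front to back, putting its centre around 100 micrometres from a surface. Blue light scatters over that distance, but plenty should remain at this irradiance. Diaminobenzidine is small, the glutaraldehyde fixation is light, and osmium routinely stains whole fly brains. I could believe in weaker central labelling, especially at two minutes, but erasing a substantial arbor while labelling three other neuropils would need a steep gradient. The specimens also offer checks. Poor osmication would show as pale membranes, and the medial antennal lobe tract passes deep through the brain near the central complex, so labelled axons there would show that the chemistry worked at a comparable depth.

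Could the positives instead be endogenous diaminobenzidine oxidation, particularly in mitochondria? The blockers suppress that, and identically illuminated controls scored blind would reveal it. I can dismiss it here. The pattern also matches the established route of olfactory projection neurons, which do not normally innervate the ellipsoid body, so I need no artefact to explain it.

I would conclude that the tagged neurons have processes in the antennal lobe, calyx and lateral horn, as expected of olfactory projection neurons, with no detectable innervation of the sampled ellipsoid body. The likeliest reading is that they really do not project there. Sampled sections cannot exclude a rare fine branch, and the result does not establish synaptic partners or show that every tagged neuron reaches all three regions.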